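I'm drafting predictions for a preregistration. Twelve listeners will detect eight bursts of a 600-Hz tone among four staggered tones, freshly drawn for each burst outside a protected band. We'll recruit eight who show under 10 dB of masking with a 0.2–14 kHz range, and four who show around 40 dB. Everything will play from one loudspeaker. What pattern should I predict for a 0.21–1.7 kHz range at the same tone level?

Some of your observers escape interference almost completely, and you are about to draw the interfering items in towards their target. An advantage that comes from perceptual sorting can vanish under those conditions, probably because the items become too alike to sort. People who never had the advantage have less to lose.

Energy arithmetic would move all twelve up by the same few decibels. That would badly underpredict the change in your eight good listeners, and staircase limits based on it could cut off their results.

Predict a large, uneven rise. A three-octave masker around the signal adds something like 20 dB on average, although the protected band stays the same. Expect the eight to worsen sharply, the four perhaps very little, and the subgroups to converge near on-frequency masking. Evidence for the exact size is thin, so register an individual benchmark too: each person's threshold with tones within a third of an octave of 600 Hz, at identical count, level and timing. Remeasure the broad range interleaved with the narrow one, and report both relative to quiet.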